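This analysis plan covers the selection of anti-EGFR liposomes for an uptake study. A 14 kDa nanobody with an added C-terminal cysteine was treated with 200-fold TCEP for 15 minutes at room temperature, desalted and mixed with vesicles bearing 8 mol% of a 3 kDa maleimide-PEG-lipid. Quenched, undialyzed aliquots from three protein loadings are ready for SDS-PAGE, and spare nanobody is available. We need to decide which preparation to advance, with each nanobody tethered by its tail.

The customary analysis would rank preparations by conjugated / (conjugated + free). That score is insufficient, because our reduction may also open the buried disulfide, and a protein anchored through three thiols would count as a success.

We will therefore assign each product an attachment number, (apparent mass − 14) / 3. Bands near 17, 20 and 23 kDa will be scored as one, two and three lipids, and a band near 28 kDa as probable dimer. Every lane will receive a second score, the 17 kDa signal divided by total conjugate signal.

The existing material will serve as the harsh reference. New reactions will use 200-fold TCEP for 5 minutes at room temperature or 15 minutes on ice, followed by immediate desalting. Each will be coupled at matched loading to 8 mol% maleimide-lipid and to 4 mol% plus 4 mol% methoxy-PEG-lipid, then run undialyzed beside free nanobody.

We will advance a preparation that scores highly on both measures and shows competable, EGFR-dependent binding. Attachment numbers will be reported as gel estimates unless mass spectrometry confirms them.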